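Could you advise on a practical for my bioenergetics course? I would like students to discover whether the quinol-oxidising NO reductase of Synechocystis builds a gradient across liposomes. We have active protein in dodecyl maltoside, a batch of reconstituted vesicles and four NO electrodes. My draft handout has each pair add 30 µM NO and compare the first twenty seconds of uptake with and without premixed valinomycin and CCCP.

Before class, try each ionophore and the premix on your dodecyl maltoside stock, alongside a solvent blank. Any slowing there is a direct effect on the protein. Valinomycin can cause this, hiding the very stimulation students are seeking. Hand out only a protonophore that passes, probably CCCP at 10 µM.

Also drop the twenty-second window, since abundant NO can inhibit uncoupled vesicles more than coupled ones. Have students record both curves to completion, draw tangents at the same low concentration, say 8 µM, and divide the uncoupled slope by the coupled slope.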